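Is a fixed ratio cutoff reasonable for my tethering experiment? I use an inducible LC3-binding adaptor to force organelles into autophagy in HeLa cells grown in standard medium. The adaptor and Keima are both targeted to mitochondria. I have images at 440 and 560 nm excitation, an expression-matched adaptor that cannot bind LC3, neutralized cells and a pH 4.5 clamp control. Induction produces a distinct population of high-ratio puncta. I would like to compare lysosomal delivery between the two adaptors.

Keima reports acidity, so it tracks delivery as long as the receiving lysosomes stay acidic and retain their cargo. That can fail when lipid droplets are forced into lysosomes. The lipid load can weaken acidification and promote exocytosis, making induction look smaller than it is. Such experiments need a pH-independent measure of enclosure and a check for export.

Your adaptor delivers mitochondria, so you aren't imposing that lipid load, and a fixed cutoff is appropriate. The distinct high-ratio puncta are what ordinary mitophagy should look like.

Subtract background, segment on the sum of both channels and calculate I560/I440. Set the cutoff from the upper end of the neutralized distribution, such as its 99th percentile, and confirm that the acid-clamped signal lies above it. Use identical acquisition settings and the same cutoff for both adaptors.

For each cell, report high-ratio area divided by total Keima area. Show the distributions and compare the adaptors across independent experiments. The controls you already have are sufficient for that comparison.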